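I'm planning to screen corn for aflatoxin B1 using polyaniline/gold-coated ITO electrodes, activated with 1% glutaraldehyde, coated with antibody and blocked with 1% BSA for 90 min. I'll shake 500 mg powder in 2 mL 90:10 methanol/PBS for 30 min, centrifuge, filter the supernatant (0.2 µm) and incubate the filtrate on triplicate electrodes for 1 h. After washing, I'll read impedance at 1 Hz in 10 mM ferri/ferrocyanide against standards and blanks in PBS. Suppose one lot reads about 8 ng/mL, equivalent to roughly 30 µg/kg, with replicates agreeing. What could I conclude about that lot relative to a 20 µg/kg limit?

You couldn't conclude that the lot is either above or below the limit. Your standards are in PBS, whereas the sample electrodes spend an hour in roughly 90% methanol containing corn lipids, pigments and zein. That much methanol can impair antibody binding and alter the coating, while extracted material can pass the filter and deposit on the surface, raising impedance without any aflatoxin. The limit corresponds to 5 ng/mL, so these effects could easily account for your 3 ng/mL excess. Replicates would agree because they share the bias.

Dilute the extract about tenfold in PBS if sensitivity allows, calibrate in identically treated aflatoxin-free corn extract, and check spike recovery. Confirm this lot by HPLC or LC-MS/MS.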